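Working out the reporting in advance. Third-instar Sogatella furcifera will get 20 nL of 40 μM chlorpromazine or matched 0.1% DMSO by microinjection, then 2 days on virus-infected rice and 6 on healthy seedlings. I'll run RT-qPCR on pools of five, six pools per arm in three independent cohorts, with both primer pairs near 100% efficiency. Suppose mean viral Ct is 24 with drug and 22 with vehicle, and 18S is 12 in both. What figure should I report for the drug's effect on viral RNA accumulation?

Report viral RNA at 0.25 times the vehicle level, which is a fourfold or 75% reduction with chlorpromazine.

The ΔCt is 24 − 12 = 12 with drug and 22 − 12 = 10 with vehicle. That gives a ΔΔCt of 2 and, with both primer pairs near 100% efficiency, a relative abundance of 2^−2 = 0.25. The matching 18S values mean that the difference comes entirely from the viral target.

Only nymphs alive on day 8 get assayed, so could the drug be killing insects and leaving a low-virus subset? The dose is 20 nL × 40 μM = 0.8 pmol, or about 0.3 ng. In a nymph weighing roughly a few tenths of a milligram, that is around 1 mg/kg, or a few micromolar before any clearance, which is unlikely to be lethal. Selection alone would also need substantial extra deaths concentrated among the insects that would have carried the most virus. Injection injury and DMSO are shared by both arms. Selective survival is not a credible source of a fourfold difference here.

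For the uncertainty, calculate ΔCt for each pool and fit treatment with cohort as a block, treating pools as the measured units, 18 per arm. Show the three cohort estimates, and back-transform the ΔΔCt confidence limits. The result will read: "Chlorpromazine reduced 18S-normalised viral RNA by 75% relative to vehicle eight days after injection."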